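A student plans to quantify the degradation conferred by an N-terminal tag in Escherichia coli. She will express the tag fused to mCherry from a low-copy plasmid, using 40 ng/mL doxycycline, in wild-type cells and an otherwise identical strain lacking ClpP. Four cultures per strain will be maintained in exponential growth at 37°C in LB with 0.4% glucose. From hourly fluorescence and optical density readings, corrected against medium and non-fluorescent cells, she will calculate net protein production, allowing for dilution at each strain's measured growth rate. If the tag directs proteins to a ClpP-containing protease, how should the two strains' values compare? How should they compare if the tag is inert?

Fluorescence per unit of optical density reflects synthesis, minus degradation, minus dilution by growth. Once dilution is allowed for at each strain's own growth rate, the calculated net production represents synthesis minus degradation. The same plasmid and inducer concentration should give similar synthesis in both strains.

Could mCherry itself be unstable enough to mimic an active tag? It would have to be degraded appreciably, and specifically through ClpP, since any other loss would affect both strains. However, mCherry is a tightly folded protein that persists for many hours in E. coli, while these cells double roughly every half hour. Its own turnover is therefore negligible. Its slow maturation is also shared by both strains and would not create a difference on its own.

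If the tag directs proteins to a ClpP-containing protease, net production should be lower in the wild type than in the strain lacking ClpP, with a larger gap indicating stronger degradation. If the tag is inert, the two values should be equal within experimental error.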